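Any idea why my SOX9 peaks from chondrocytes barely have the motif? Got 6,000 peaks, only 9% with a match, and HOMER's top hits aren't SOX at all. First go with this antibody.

With an untested antibody and no SOX enrichment, my best bet is that most peaks aren't SOX9 specific. A 9% match rate could simply be background, so compare it with HOMER's background percentage.

The quickest check is to rerun the strongest 500 peaks using 100 to 200 bp around the summits, separating promoters from distal sites. Look for centrally enriched SOX motifs, including the inverted pair spaced by 3 to 4 bp that SOX9 favours in cartilage. Also inspect the Col2a1 intron 1 and Acan enhancers against input.

If those enhancers are flat and the peaks are mostly active promoters, the IP probably collected open chromatin. One strong, centred, unrelated motif suggests cross reactivity instead. Either way, repeat with an antibody that has published SOX9 ChIP-seq data. Check SOX9 by western first, because chondrocytes lose it with passaging.

If the enhancers are strong and the best distal peaks carry the motif, you have real binding diluted by weak, indirect or nonspecific sites. Call against matched input and keep peaks that replicate. SOX9 may associate with promoters lacking its motif, but active promoters can exceed input even without the target protein. Before claiming tethering, I'd want those peaks to disappear with the same antibody after SOX9 knockout or efficient knockdown.

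If the enhancers look convincing but even the best distal peaks lack the motif, confirm that HOMER used the same genome build as your alignment before buying anything.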